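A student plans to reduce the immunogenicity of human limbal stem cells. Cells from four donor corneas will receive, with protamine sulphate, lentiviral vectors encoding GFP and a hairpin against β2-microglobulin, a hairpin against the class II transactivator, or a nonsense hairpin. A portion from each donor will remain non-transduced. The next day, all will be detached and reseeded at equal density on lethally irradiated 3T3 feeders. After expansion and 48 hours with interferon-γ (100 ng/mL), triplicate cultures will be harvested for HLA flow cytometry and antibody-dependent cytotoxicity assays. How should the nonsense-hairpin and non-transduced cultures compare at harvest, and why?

Let's start with what separates these two cultures. The nonsense-hairpin cells meet vector and protamine, then express GFP and a hairpin with no intended target. Both cultures retain β2-microglobulin and the class II transactivator, and both get the same reseeding, feeders and interferon-γ.

Could the vector or hairpin trigger innate sensing and raise class I? It could, but to matter, that response would have to persist through expansion and remain visible on top of 100 ng/mL interferon-γ. Responses to vector entry usually fade within days, and that dose should drive induction close to its maximum, so we expect little difference.

Could transduction damage the cells enough to change the population we harvest? Limbal cells can differentiate under stress, but protamine is generally well tolerated, exposure is brief, and we reseed at equal density on supportive feeders. We would need lasting toxicity or strong selection to shift HLA per cell or percentage killing, and nothing here suggests either.

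So we expect the nonsense-hairpin and non-transduced cultures to be essentially alike within each donor, apart from GFP. They should show similar growth and morphology, strongly increased class I, induced class II, and comparable antibody-dependent killing wherever the antibodies recognise that donor's HLA. Their agreement is what lets us attribute reduced HLA and killing in the targeted cultures to the specific knockdowns.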